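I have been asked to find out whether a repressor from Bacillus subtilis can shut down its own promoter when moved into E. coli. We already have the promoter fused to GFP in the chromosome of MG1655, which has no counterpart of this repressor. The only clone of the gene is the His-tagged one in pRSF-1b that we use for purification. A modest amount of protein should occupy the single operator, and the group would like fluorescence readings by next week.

My first thought is to subclone, since MG1655 has no T7 polymerase. But that costs about a week and assumes that IPTG would do nothing. A high-copy T7lac plasmid can give adjustable expression in such a host, enough to exceed a scarce regulator's natural level. Host polymerase may be responsible, although that is untested.

So I will transform the clone as it is and grow cultures at 0, 3, 5, 10 and 15 µM IPTG, plus 100 and 1000 µM for the upper range. I will harvest at OD600 0.6 and blot for the His tag, normalizing to total protein. Then I will read GFP at a low dose that gives a clear band, with empty vector at the same dose. Empty vector is also my repressor-free reference, because uninduced cells may already make enough to repress.

The support for this comes from just one regulator, backbone and host, so my blot decides. If the band is missing or ignores IPTG, I will move the gene behind a host-recognized promoter.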